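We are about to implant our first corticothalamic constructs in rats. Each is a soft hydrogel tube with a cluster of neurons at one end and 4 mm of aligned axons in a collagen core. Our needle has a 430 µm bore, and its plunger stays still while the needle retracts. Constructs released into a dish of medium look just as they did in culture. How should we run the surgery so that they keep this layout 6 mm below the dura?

Approving the needle from that dish test would overlook the descent, when tissue can push up the bore and squash the construct before release.

Heat-seal one end of snug polyurethane tubing, trim the seal to 0.5 mm, and cut three lengthwise slits through it. Slide this sterile cover over the loaded needle. Descend fully, secure the needle, and tug the cover upward to split it. Then retract both, keeping the plunger still.

This rests on sparse rat observations, so compare a few grafts in thick, cleared slabs, fixed straight after surgery, with their culture images.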